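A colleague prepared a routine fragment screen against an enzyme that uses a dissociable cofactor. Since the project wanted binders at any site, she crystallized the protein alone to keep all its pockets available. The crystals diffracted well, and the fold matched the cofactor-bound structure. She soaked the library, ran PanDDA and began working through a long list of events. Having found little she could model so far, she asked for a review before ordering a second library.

The reviewer advised changing the crystals before buying more compounds. PanDDA needs the unliganded protein to look locally the same in every crystal. Loops that normally close around a cofactor can wander when it is absent, and their variation is reported as events. Sharp diffraction and a matching fold offer no protection, and a second library would face the same background.

She should see whether the events gather around the empty cofactor site, and look there for missing residues, weak density and high B-factors. If the cofactor orders that region, or the answer is unclear, she should co-crystallize with a saturating amount, omitting substrates and inhibitors. Occupancy is about L/(L + Kd), with L the free cofactor in the drop, and should exceed 95%. Welcoming hits anywhere does not require keeping this particular pocket empty.

The reviewer added that this advice rests on narrow experience and promises no particular hit rate. She should confirm that the cofactor survives a mock soak, then check about 40 solvent-only crystals for recurring events before rescreening.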